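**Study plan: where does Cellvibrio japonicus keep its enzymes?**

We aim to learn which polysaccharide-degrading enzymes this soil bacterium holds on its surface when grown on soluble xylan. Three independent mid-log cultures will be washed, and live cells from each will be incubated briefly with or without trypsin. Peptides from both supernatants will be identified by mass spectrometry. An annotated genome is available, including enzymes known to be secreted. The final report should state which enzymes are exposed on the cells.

The deciding step will be a comparison of known secreted proteins, made before any control is subtracted. In live Salmonella enterica briefly treated with trypsin, secreted FlgM and, in some strains, Sip proteins appear in the treated sample and go undetected in the control, even after overnight digestion. The cause is unknown, and the finding is not established for Cellvibrio or its export routes. If the same happens here, subtraction would put secreted enzymes on our surface list whether or not they belong there.

We will use the following settings, which are workable in Salmonella, as our starting point.

1. We will split each washed culture and incubate the portions in 1 mL phosphate-buffered saline (PBS) for 15 minutes at 37°C, with and without 2 µg trypsin.
2. We will spin out the cells and pass each supernatant through a 0.2 µm filter.
3. We will mix 0.5 mL of each filtrate with 0.5 mL PBS and digest it with 2 µg fresh trypsin for 20 hours at 37°C, so that intact proteins in the control also yield peptides.
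4. We will remove the trypsin with a 10 kDa spin filter and identify the peptides by mass spectrometry.
5. We will classify hits by annotation as surface-anchored, secreted or cytoplasmic, watching ribosomal proteins and elongation factor Tu for signs of lysis.
6. We will tabulate every known secreted protein in the treated and control portions of each culture.

Where recovery is similar in both portions, we will use the control normally for those proteins. If known secreted proteins appear in neither, we will treat the comparison as uninformative until we have confirmed their secretion on xylan.

Any secreted enzyme found only with trypsin will be reported as showing protease-dependent recovery, which demonstrates that the strain makes it. We will list a candidate as surface-exposed only after confirming it independently by antibody labelling of intact cells.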